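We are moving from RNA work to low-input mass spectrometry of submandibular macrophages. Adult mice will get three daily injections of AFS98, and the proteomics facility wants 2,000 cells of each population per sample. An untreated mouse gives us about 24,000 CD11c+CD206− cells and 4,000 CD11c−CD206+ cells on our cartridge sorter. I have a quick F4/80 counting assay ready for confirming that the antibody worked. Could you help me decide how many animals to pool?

Most people would measure the fall in total F4/80+ cells and scale both yields by it. That figure mainly tracks the plentiful CD11c+ cells, which AFS98 depletes strongly. Both populations require CSF1R to develop, but established cells may tolerate a short interruption differently. Labs disagree on whether CD206+ cells largely persist or largely disappear, so you must check under your own dosing.

Size each pool as required cells × safety factor ÷ (untreated yield × fraction retained), rounding up. Provisionally assume that 0.1 of each population remains. With a safety factor of 1.5, you need two mice for CD11c+ cells and eight for CD206+ cells, so reserve eight per sample.

Before committing, dose a few mice with AFS98 and a few with isotype. Divide treated by control cell numbers per gland for each population. Examine sections stained for F4/80 and CD163 too, since cells that resist extraction can look depleted.

Then recalculate and adopt the larger pool. If CD206+ cells persist, the pool could shrink severalfold, and CD11c+ cells might become the constraint.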